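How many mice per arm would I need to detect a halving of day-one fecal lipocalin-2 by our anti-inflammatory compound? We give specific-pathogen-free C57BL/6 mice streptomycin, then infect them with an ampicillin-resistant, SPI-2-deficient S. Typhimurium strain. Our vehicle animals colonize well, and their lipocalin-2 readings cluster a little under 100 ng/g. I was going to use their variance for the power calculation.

Those controls are below the 200 ng/g inflammation threshold, so your compound has almost nothing to suppress. Streptomycin can permit good colonization by SPI-2 mutants without early colitis, although SPI-1 is functional. Run a fresh pilot, gavaging 20 mg ampicillin sodium salt in 50 µL sterile water once, 24 hours before the oral 5 × 10^7 CFU. Readings may rise about a hundredfold, though that estimate is thinly supported. Verify a low preinfection baseline and day-one histological colitis, then calculate group size from the new log-scale variance. Pretreat both arms identically.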